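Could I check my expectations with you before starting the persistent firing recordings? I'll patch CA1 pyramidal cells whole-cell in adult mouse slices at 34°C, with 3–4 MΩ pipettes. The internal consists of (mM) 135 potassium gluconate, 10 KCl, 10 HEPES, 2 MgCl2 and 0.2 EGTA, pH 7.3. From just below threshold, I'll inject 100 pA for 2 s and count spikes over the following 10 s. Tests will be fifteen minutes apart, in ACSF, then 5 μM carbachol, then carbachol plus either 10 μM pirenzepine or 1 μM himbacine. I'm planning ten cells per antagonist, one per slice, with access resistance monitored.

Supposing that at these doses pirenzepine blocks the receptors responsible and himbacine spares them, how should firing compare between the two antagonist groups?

What stands out is that your internal has no ATP, GTP or phosphocreatine. Muscarinic persistent firing needs GTP for G-protein signalling, and ATP to replenish PIP2 and maintain calcium handling. Could the cell's own supply last long enough? Through a 3–4 MΩ pipette, small molecules in the soma exchange within minutes. Mitochondria will compensate somewhat, but your carbachol test comes at about fifteen minutes and the antagonist test at thirty or later, all at 34°C. That's ample time for run-down, which can happen with perfectly stable access resistance.

In healthy cells, your assumption predicts that pirenzepine abolishes persistent firing while himbacine leaves it intact. With this internal, I'd expect firing to weaken or disappear in both groups, and it may already be poor in carbachol alone. Since the antagonist always comes last, himbacine would look like a blocker too. Some difference might survive, but two groups near zero would tell you little about the receptor.

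I'd add about 4 mM Mg-ATP, 0.3 mM Na-GTP and 10 mM phosphocreatine, readjusting osmolarity and pH, or use perforated patch. Then interleave cells given carbachol plus vehicle on the same schedule, to see how much firing survives to the third test. Once that control holds up, you can compare each antagonist against it and attribute a selective loss in pirenzepine to receptor block.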